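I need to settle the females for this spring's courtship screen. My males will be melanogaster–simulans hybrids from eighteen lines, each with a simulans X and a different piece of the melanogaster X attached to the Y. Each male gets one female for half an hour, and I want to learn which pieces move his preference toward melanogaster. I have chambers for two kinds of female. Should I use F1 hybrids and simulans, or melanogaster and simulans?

F1 and simulans is the better bet. Males like these can have a shifted preference and still reject melanogaster females, so the pure-species pairing could give me a column of zeros with an interesting line hidden in it. Some do court F1 females.

I'll make the F1 from melanogaster LHM × simulans Lhr, then pilot a few lines and duplication-free hybrids with LHM, F1 and simulans females on the same days. Appreciable courtship of LHM would mean keeping those females after all. No courtship of either LHM or F1 would settle nothing, since I might have picked only unshifted lines. I also need hybrids with the whole melanogaster X to favor F1 over simulans, and duplication-free hybrids to do the opposite.

Carriers court simulans females less than half as often as duplication-free males, so that comparison would make ordinary lines look shifted. Instead I'll ask, within each line, whether more males court F1 than simulans, correcting for eighteen tests and confirming hits with independent, overlapping pieces.

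If the pilot shows almost no LHM courtship but some F1 courtship, the chambers go to F1 and simulans.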